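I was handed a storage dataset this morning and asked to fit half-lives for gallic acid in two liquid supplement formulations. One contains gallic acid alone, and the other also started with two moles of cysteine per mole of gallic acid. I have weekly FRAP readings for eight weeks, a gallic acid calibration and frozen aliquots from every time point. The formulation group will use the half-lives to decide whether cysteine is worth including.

Before fitting anything, I need a signal that follows the phenol. Cysteine barely registers alone in FRAP, but at this ratio it can roughly double the reading. As it oxidizes in storage, that inflation will change, so I could mistake cysteine loss for gallic acid loss. I can't calculate my way out, because one or two extra electrons per thiol tends to underestimate the bias.

I'll rerun the aliquots with mercury(II) acetate added before the reagent. About 2.5 moles per mole of thiol should suit time zero. Later thiol levels are unknown, so I'll vary the dose and take the plateau where the solution stays clear. Incomplete masking and turbidity would both push me high. Mercury is highly toxic, so I need hazardous-waste collection arranged first.

The blank must be unchanged by mercury, and a masked standard mixture must match gallic acid alone within about 10%. Support for masking comes from a few pure compounds, so I'll check it in our formulation too. Then I'll fit the masked values, calling the results half-lives of phenolic reducing capacity, since breakdown products may also respond.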